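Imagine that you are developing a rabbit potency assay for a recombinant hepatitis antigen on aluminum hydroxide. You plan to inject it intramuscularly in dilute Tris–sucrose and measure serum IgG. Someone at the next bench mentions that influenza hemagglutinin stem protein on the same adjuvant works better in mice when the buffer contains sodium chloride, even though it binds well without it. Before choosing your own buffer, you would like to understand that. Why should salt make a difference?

It does make a difference in that system. Mice given stem protein on alum in Tris–sucrose have higher titers and better protection when 140 mM NaCl is included. We can set aside pH, which is 8 in both formulations. We can also set aside the amount bound, which exceeds 90% in both. Indeed, PBS lowers binding to 70–80% and still gives higher titers than the NaCl-free buffer.

So salt is responsible, but I can offer you only candidates for what it is doing. It might gather the alum into larger aggregates that stimulate a better response. Or the benefit might come simply from turning a strongly hypotonic injection into a nearly isotonic one. Happily, you would reach for the same bottle in either case.

For your hepatitis antigen in rabbits, treat a gain as something to look for. First, prepare the protein on alum in 5 mM Tris and 2% sucrose at pH 8, with and without 140 mM NaCl. Those are the concentrations in the syringe, so count the adjuvant stock when you work out the volumes. Keep the aluminum dose identical.

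Second, centrifuge a little of each mixture and measure the unbound protein. Write the figure down, but do not let it pick the winner. That is exactly the measurement that misses the difference with the stem protein.

Third, immunize two groups on the same schedule with an antigen dose on the rising part of the response curve, where a change in potency has room to show. Bleed them on the same day and compare IgG.

Had you already committed to a low-salt formulation, you would want higher titers from this comparison before paying to change it. You are still planning, and another preparation is cheap. Put the saline arm into your first rabbit experiment.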